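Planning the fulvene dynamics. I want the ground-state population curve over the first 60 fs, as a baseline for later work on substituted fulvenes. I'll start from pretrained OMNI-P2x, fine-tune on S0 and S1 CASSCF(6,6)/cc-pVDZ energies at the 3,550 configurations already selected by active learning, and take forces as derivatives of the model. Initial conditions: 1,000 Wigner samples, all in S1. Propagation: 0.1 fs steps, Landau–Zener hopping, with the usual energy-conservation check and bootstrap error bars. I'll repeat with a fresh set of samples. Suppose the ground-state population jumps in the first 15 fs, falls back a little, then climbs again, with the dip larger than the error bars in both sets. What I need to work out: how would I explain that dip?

If the dip were false, the cause would have to be shared by both runs. The fitted surfaces are the obvious candidate: energy conservation only shows that your forces match your model, and resampling reuses that model. Energy-only training can leave slopes imperfect, but you have pretraining and 3,550 actively selected points for a small molecule over a short time. Errors might shift the timing or depth, but inventing a coherent recrossing would take a substantial distortion along the well-sampled main stretching coordinate, which is unlikely.

Your hopping settings are also shared. Rescaling along the full velocity makes all the kinetic energy available for upward hops and can deepen the dip, so record that choice and keep it fixed for the substituted fulvenes.

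I would explain the dip as recrossing. On S1, the exocyclic C–C bond stretches rapidly, carrying nearly planar molecules to the strongly sloped conical intersection and producing the first jump. They then reach a turning point and return through the crossing region, where some hop back to S1. Because they still move roughly in phase, upward hops briefly outnumber downward ones. Later passages, increasingly aided by methylene twisting, resume the decay. You should see S0-to-S1 hops clustered in the dip as that bond contracts.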